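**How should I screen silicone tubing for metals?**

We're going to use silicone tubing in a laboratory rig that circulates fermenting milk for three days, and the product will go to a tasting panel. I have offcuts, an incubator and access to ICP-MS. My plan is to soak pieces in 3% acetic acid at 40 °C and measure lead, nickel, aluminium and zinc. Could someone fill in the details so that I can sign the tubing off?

**Best answer:** Add a parallel set in 50% ethanol. Acid is the customary worst case for metals, but over ten days at 40 °C some polyurethanes and styrenic elastomers release upwards of 100 times more lead into ethanol, and some rubbers fail for nickel only in ethanol. It isn't established whether silicone does this, so find out for your tubing before using it with milk. You still need acid, which catches other failures.

1. Cut two pieces for each liquid. Count the inner wall, outer wall and cut ends in the area, and submerge each piece in a polypropylene tube with 2 mL per cm².
2. Prepare blanks of both liquids without tubing, and take them through the whole procedure.
3. Incubate at 40 °C for ten days. The 24-hour version is only for contact of up to a day, and lead that is unquantifiable in ethanol on day one can fail by day ten.
4. Spike the recovered liquids with ruthenium as internal standard, then dilute tenfold in 3.5% nitric acid with 200 μg/L gold.
5. Sonicate the ethanol samples for 90 minutes at 70 °C, and replace the lost volume with 3.5% nitric acid. Run everything by ICP-MS.
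6. Look at lead and nickel in the blanks and duplicates. If a blank is high or a pair disagrees, track down why and rerun.
7. Take each element's higher result from the two liquids, allowing for dilution. Assuming the same release per unit area, multiply by your rig's tubing area per volume of milk and divide by 0.5 cm²/mL.

Where ethanol gives more, retain both liquids in future tests. Where acid matches or exceeds it, acid alone will do for that element, tubing formulation and exposure.

Useful benchmarks, taken from plastics and metals, are 10 μg/kg for lead, 20 for nickel, 1,000 for aluminium and 5,000 for zinc. Sign off the metals screen if all four scaled results meet them.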